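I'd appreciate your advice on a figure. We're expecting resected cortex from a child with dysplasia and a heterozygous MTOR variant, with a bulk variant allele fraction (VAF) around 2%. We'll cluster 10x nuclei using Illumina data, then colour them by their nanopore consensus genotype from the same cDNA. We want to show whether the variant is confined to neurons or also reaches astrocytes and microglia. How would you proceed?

Check the calls before colouring anything, since barcode matching and consensus can inflate mutant counts severalfold. Genotype a second, strict set using only UMIs present in Illumina's MTOR reads. For both sets, expect a mutant fraction around 2 × VAF × mean(1 − 0.5^n), where n is UMIs at the site per genotyped nucleus. Tighten read and UMI thresholds if either lands far above it. Draw the map from strict calls, labelling sparse types unresolved. Microglial carriage is contested, so test any remaining mutant microglia by DNA genotyping before removing them.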